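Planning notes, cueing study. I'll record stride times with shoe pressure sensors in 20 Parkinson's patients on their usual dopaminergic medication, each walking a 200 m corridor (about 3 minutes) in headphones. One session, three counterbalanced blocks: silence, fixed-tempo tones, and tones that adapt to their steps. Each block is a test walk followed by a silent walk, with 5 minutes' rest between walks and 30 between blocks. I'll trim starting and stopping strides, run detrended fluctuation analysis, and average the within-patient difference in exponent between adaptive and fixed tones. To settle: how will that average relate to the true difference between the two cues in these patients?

Detrended fluctuation analysis sums the deviations in stride time, removes local trends in windows of increasing size, and takes the log-log slope of the remaining fluctuation against window size. Three minutes gives roughly 150 usable strides, so there are few large windows, and each exponent will be uncertain by roughly 0.1.

Could such short series distort the comparison? They would have to shift the exponent differently under the two cues. Most of the error is random, and with similar stride counts and identical windows, the small systematic part largely subtracts out. Noise of about 0.14 in each patient's difference falls to about 0.03 across 20 patients. That is small beside the change of a few tenths that stepping to a fixed beat can produce. Counterbalancing spreads fatigue and waning medication across both cues.

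The average should therefore be close to the true difference in these patients, with little bias and a measurement error of a few hundredths. I'll keep the 200 m walks and report the paired mean with its confidence interval.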